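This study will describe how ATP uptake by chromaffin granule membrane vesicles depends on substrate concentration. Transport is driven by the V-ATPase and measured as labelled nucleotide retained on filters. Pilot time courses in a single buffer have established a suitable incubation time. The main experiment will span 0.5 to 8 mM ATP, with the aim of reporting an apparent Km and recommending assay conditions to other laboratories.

The primary analysis will treat ATP and chloride jointly. Optimal chloride increases with ATP, so a single buffer can inhibit the low-ATP samples while underactivating the high-ATP samples.

1. Each ATP level will be assayed at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, and matched concanamycin blanks will be subtracted.

2. Eligible runs will use creatine phosphate with creatine kinase, magnesium acetate, and acetate for salt balance. Buffers made with sulfate, phosphate or phosphoenolpyruvate will be excluded because these inhibit uptake.

3. We will locate each peak and fit optimal chloride = a + b × [ATP]. Recommendations will stay within the measured range. Because the expected relationship rests on limited bovine data, we will check that our peak-normalized curves move rightward with ATP.

4. Any Km will be reported as valid only at its stated chloride concentration.

5. Oxonol V readings will accompany the titrations. Where uptake vanishes while most of the potential signal remains, we will not attribute the loss to driving force.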